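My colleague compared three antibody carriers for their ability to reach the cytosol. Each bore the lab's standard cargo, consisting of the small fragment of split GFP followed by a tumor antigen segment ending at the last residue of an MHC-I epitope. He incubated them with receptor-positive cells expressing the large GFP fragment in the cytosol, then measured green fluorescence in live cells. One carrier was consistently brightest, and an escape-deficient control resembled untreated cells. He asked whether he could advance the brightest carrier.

Advance that carrier, and leave the cargo as it is for this comparison. Report the ranking in the usual way: gate on live single cells, subtract the fluorescence of untreated reporter cells, and compare replicates at matched concentrations and incubation times.

The position of the epitope would matter if the evidence for delivery were peptide–MHC staining or T cell activation. An epitope with a native upstream flank and nothing after its final residue can bind surface MHC-I directly from the medium, so those assays can be strongly positive without any escape into the cytosol.

Here, however, the measurement is GFP complementation. Fluorescence develops only when the small fragment meets the large one, which these cells keep in their cytosol. A fusion sitting on surface MHC-I cannot reach that partner and contributes no green signal. The dark escape-deficient control agrees with this reading. Recloning all three carriers with native sequence after the epitope would remove a background that this assay does not detect, so his conclusion stands.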